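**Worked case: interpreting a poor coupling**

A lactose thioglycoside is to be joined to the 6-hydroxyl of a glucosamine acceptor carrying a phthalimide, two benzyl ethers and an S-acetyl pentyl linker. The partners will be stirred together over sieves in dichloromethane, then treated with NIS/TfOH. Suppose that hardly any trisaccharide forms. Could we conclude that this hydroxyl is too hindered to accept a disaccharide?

*Solution.* The design exposes both partners to an activator intended for only one. Whenever the second partner contains something chemically akin to the intended target, failure may reflect a competing reaction and say nothing about the bond being attempted.

Here the target is the thioglycoside sulfur, and its counterpart is the sulfur of the linker. Blaming hindrance could therefore prompt a needless redesign of the protecting groups.

The conclusion does not follow. Even a remote thioester can leave a premixed coupling almost without product, probably because the promoter attacks it. Merely switching to p-TolSCl/AgOTf does not help, but using up that promoter before the acceptor arrives can bring the yield to about 70%, although few pairs have been examined.

To test the hydroxyl fairly, treat the donor alone at −78 °C with AgOTf (3 equivalents), followed five minutes later by p-TolSCl (1.0 equivalent). Verify donor consumption by TLC, introduce the acceptor (0.9 equivalent), and warm to −20 °C over an hour. A good yield of trisaccharide with its S-acetyl intact would rule out prohibitive hindrance.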